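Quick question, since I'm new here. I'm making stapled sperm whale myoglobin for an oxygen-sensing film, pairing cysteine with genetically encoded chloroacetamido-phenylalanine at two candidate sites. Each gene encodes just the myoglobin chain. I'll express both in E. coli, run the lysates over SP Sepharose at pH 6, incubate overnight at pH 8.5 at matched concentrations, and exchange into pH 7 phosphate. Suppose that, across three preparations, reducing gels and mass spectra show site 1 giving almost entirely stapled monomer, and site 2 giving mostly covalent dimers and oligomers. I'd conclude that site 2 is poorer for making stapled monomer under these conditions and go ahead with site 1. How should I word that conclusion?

Your two variants share a host, column, incubation and final buffer, so what matters is whether anything besides staple position could push one towards reacting with its neighbours. Concentration is the obvious candidate, because crowding favours intermolecular reaction, but you match it during the incubation. Some crosslinking could occur earlier, in the cells or on the resin, where concentrations may differ. That would affect why site 2 fails, but it would still be failing in the process you intend to use.

The constructs offer little else to blame. There is no fusion partner to hold two chains together, and sperm whale myoglobin is normally monomeric and has no native cysteine to compete with yours. Site 2 might disturb folding or haem loading rather than simply having awkward geometry, but your conclusion doesn't claim a mechanism.

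Could the measurements mislead you about both variants? Overnight incubation at pH 8.5 encourages disulfides, but reducing gels break those while leaving thioethers intact. An unreacted monomer could pass for a stapled one on a gel, but stapling eliminates HCl, and that loss of about 36 Da shows in the intact mass. Truncated chains and glutathione adducts would also have distinct masses. The column might recover the variants unequally, yet your comparison concerns the material it delivers, and so large a contrast across three preparations is unlikely to be a batch accident.

Go ahead with site 1; those results would justify the choice with confidence. Write: "Under the expression, purification and pH 8.5 incubation conditions used, site 1 gave almost entirely stapled monomer, whereas site 2 gave mostly covalent dimers and oligomers, as shown by reducing SDS-PAGE and mass spectrometry in three preparations. Site 2 was therefore less suitable for producing stapled monomer under these conditions, and site 1 was selected for film development."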